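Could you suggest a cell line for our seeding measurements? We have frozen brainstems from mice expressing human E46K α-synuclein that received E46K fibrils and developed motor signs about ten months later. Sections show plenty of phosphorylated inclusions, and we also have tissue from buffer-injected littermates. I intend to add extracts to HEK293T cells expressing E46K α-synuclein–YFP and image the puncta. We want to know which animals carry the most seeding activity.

Use full-length α-synuclein–YFP carrying both E46K and A53T. Your E46K-only line could stay at background even with inclusion-rich tissue. HEK293T cells divide about daily, so aggregates that grow slowly may be diluted away. E46K is thought to let the reporter adopt the seed's fold, while A53T speeds aggregation.

The evidence is limited and that explanation is untested, so first try both lines on stain-positive and buffer-injected brains. After four days, divide total aggregate fluorescence by cell count, compare each line with its own control background, and keep whichever separates the groups better.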